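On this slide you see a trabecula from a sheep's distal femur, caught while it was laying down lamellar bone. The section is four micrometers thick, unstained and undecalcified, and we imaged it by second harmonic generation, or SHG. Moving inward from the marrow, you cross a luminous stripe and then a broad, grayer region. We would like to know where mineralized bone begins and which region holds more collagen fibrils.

In preparations like this, deep unmineralized osteoid tends to give more SHG than mature bone, even though it has far fewer fibrils. Its molecules appear to be lined up already, and that is sufficient. The bone may look gray because mineral attenuates its signal. If you voted for the stripe as richer in fibrils, you probably have it backwards, and if you started the bone at its outer edge, you are off by something like eight micrometers.

To find out, put this same section into the scanning electron microscope and collect a backscatter image. Why the same one? Because a stripe that narrow shifts from one cut to the next. Match the two images on osteocyte lacunae, since the osteoid edge may vanish in backscatter. Draw the front where mineral begins, and provisionally call the luminous, mineral-poor border deep osteoid. Check its fibrils by transmission electron microscopy.

This picture rests on little evidence, and the role of mineral is unproven. You could probe it by decalcifying a section and imaging again. Do not assume it holds in woven bone or thick specimens.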